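Comparing contig scorers when scores pile up at the bottom

In transcriptomes assembled from simulated short reads, bottom-scored contigs can decide which read-based scorer correlates better with accuracy. Some of these contigs are accurately assembled, and including the group can roughly halve one scorer's Spearman correlation while barely affecting another's. The usual single correlation over all contigs can therefore name a clear winner that falls behind once they are removed.

Why accurate contigs score so low isn't established. They may be redundant and lose their reads to a longer contig, or they may be weakly expressed, with too few reads to earn a better score. The following comparison is useful either way.

First measure accuracy. A workable recipe is to match contigs to true transcripts by reciprocal best BLAST hit and calculate a nucleotide F-score, the harmonic mean of precision and recall. Plot each tool's score against it, and count the contigs in the bottom band.

Report each scorer's Spearman correlation both with and without the bottom-scored contigs. This takes minutes and shows whether the ranking depends on them. Never report the filtered result alone, because it selects on the scores being tested.

Check where each band lies before defining it. The first rule to try is the minimum score for TransRate and scores at or below zero for RSEM-eval. Remove contigs flagged by either tool, so that both are judged on identical rows. State the rule and counts, and give a paired bootstrap interval for the difference between correlations.

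The reversal is known for default SOAPdenovo-Trans assemblies, where including these contigs puts RSEM-eval behind TransRate. Its size and direction shouldn't be assumed for another assembler or pair of scorers. In general, though, any large block of bottom-ranked items with mixed accuracy can shift a rank correlation, so run both analyses by default.

Before calling accurate bottom-scored contigs redundant, inspect them. Containment in a longer contig that took their reads supports redundancy. Unique sequence with a few reads of its own points to low coverage, and discarding those contigs would lose real transcripts.

The all-contig correlation is enough when very few contigs score at the bottom. It is also the right measure when the reference shows that they really are inaccurate, since removing them discards correct calls. If you want a nonredundant set for quantification, a bottom score for a confirmed duplicate with no reads is the desired result.

If the ranking and gap hold in both analyses, report the full result and note that it is robust to filtering. If either changes, report both and say that the comparison depends on the bottom-scored contigs.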